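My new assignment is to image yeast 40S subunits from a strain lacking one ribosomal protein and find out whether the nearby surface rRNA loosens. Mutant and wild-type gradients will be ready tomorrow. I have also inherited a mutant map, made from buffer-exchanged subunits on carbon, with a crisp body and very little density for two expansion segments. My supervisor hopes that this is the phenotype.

I cannot credit the mutation yet. The exchange removed sucrose, and that alone can make isolated subunits aggregate or fray at the edges. Carbon and a crisp body do not exclude this.

I will concentrate both strains' subunits in 12% sucrose, then dilute tenfold to freeze at 1.2%. Those figures are tentative and borrowed from human 60S, so yeast deserves a small concentration screen. With particle numbers equalized and maps filtered to 6 Å, I will check whether the mutant's segments return. Only a deficit that persists against wild type, despite extra sucrose, supports a phenotype.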